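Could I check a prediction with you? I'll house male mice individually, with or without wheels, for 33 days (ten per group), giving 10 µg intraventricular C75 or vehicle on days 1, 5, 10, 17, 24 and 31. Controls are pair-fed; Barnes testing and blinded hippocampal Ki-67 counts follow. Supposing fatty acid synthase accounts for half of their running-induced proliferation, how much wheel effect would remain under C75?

Roughly half should remain, assuming C75 keeps the enzyme well inhibited. If wheels took vehicle mice from 100 to 200 Ki-67 cells, say, I'd expect C75 runners to sit about 50 above their own sedentary controls. Incomplete inhibition would leave somewhat more.

I do wonder whether C75 could make the mice feel ill enough to run less, since it suppresses appetite, and pair-feeding matches food without matching exercise. But how much running would they lose? The acute effects should last roughly a day per dose. Even if they stopped completely on each dosing night, that is six nights out of 33, or under a fifth of the total, and they should be back on the wheels between the last dose and collection. Mice typically run several kilometres a night, so they would still get a strong stimulus. It would take a large, sustained drop to mimic losing half the response, and doses this widely spaced are unlikely to cause one.

So I'd keep your prediction at about half the vehicle runner-minus-sedentary difference.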